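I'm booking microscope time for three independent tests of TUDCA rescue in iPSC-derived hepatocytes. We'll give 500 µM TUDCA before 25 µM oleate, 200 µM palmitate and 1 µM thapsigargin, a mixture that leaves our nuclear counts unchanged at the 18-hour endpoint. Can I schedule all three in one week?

Most people would worry about thapsigargin killing the cells, but your stable counts answer that. My concern is committing every repeat to a single, heavy challenge. A protective treatment has little room to show itself when most of the outcome occurs without the insult it counters.

Your fatty acids will produce over half the lipid unaided, and the full mixture might also overtax TUDCA, although nobody has established that. You could finish the week with three consistent negatives and wrongly rule out ER stress.

Rescue can vanish at 200 µM palmitate even in healthy-looking cells, while remaining detectable at 0–50 µM. Book a pilot session first, covering 0, 50, 100 and 200 µM with constant oleate. Give every load fatty-acid-only and thapsigargin wells, each with and without TUDCA. Harvest a sister plate at about 4 hours to see whether TUDCA lowers CHOP and spliced XBP1. Leave time for analysis, then book the three repeats at the lowest load where thapsigargin clearly adds lipid.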